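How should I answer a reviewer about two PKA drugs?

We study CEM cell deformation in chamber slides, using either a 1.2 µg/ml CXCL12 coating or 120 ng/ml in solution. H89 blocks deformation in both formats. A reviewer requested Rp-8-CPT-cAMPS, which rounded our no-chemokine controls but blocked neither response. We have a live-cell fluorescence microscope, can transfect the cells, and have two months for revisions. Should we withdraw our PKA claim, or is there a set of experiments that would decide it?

Treat the claim as unresolved until you have tested weaker stimulation. H89 occupies the ATP site, whereas the Rp analog contests the cAMP sites. Its IC50 is roughly Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the cAMP concentration for half-maximal activation. A concentration sufficient for your controls can therefore become insufficient after stimulation.

1. Reduce the chemokine, which matters more than anything else here. Pretreat with 200 µM antagonist for 30 minutes throughout. Titrate the two formats separately, including 0.3 µg/ml for coating and 30 ng/ml in solution. Select doses that still deform vehicle cells unmistakably.

2. Give every treatment its own no-chemokine chamber, because inhibiting PKA itself rounds cells. At about five minutes, compute roundness as 4 × area/(π × major axis²). Test whether the chemokine-induced shift is smaller with antagonist than with vehicle.

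3. Record cAMP and PKA biosensors every ten seconds after adding soluble ligand. Gi signaling notwithstanding, CXCL12 gives CEM cells a modest, brief cAMP increase. Expect cAMP and then PKA to rise within about half a minute, and deformation to begin at around two minutes.

4. Repeat the cAMP recording after BAPTA-AM (20 µM, 30 minutes). Calcium accounts for at least part of the increase, so expect a smaller signal.

5. At your original doses, apply cell-permeant Ht31 (20 µM, one hour) alongside its inactive control. It detaches type II PKA from anchoring proteins, so extra cAMP cannot outcompete it.

6. Record PKA activity with antagonist at high and low chemokine. The competition explanation is inferred, mainly from drug effects in one line, and escape at the high dose would support it directly.

Keep the claim if PKA activates first, the antagonist works at reduced stimulation and Ht31 concurs. Show both doses and acknowledge that H89 may have additional effects. If deformation survives verified PKA suppression, investigate those other targets. Avoid using forskolin as a chemokine substitute, because its large, lasting cAMP increase rounds T cells.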